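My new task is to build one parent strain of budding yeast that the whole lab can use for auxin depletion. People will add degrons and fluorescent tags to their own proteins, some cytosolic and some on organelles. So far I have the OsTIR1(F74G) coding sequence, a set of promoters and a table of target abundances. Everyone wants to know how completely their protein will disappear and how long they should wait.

Depletion stops improving once receptor expression is moderate, and it can worsen beyond that. My instinct was to cover every target by using TDH3, but that risks more loss without auxin and more leftover protein with it, for no gain. The parent will therefore carry the receptor under ADH1.

I will recommend mIAA7, exposed to the cytosol or nucleoplasm, and a pilot in growing cells with 0.5 µM adamantyl-auxin, sampled at 0, 15, 30, 60, 90 and 120 minutes. After removing untagged background, users should express their starting signal relative to a tagged strain with no receptor, and their later signals relative to that start. This separates early leakage from induced loss.

For proteins around the 80th to 90th percentile, I can suggest about 90% loss in 30 minutes and over 95% in 60. The top 5% may need hours, and extra receptor will not rescue the most abundant.

Little is established for scarce proteins, so I will also stock an RNR1 parent for people to compare directly.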